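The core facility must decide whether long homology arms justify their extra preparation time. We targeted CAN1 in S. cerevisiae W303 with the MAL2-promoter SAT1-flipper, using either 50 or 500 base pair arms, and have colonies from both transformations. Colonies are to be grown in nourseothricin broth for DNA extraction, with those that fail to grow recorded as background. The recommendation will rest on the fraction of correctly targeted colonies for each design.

The expansion step must change before these fractions can be trusted. Yeast of this species carrying the MAL2 flipper grow weakly in selective broth despite growing on selective agar. Counting failed cultures as background could therefore understate targeting and distort the choice of arms.

We will instead patch randomly chosen colonies on YPD plates with 10 or 75 µg/mL nourseothricin, using one dose that stops the parent for both designs. DNA will come directly from scraped patches. Targeting efficiency will be the number with both junctions confirmed divided by the number picked.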